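Can a reading stay the same because two things have changed? In a form of frontotemporal dementia, brain tissue has less of a certain enzyme in its finished state and more in an incompletely processed state. A stain that detects both looks almost normal, whereas one selective for finished enzyme exposes the shortage.

Cultured muscle offers another example. Without one of its matrix proteins, it displays fewer receptors at its surface, while activation per displayed receptor goes up. Net activation hardly alters. The biology differs, but in each case opposed changes cancel within a single number.

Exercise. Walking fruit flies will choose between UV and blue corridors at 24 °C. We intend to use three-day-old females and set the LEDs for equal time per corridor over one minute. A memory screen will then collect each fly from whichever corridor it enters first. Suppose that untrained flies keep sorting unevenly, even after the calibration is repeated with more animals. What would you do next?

Solution. Corridor time has two ingredients that can compensate for each other, and a larger sample only measures their combination more precisely. Entries resemble the number of displayed receptors, and stay length resembles activation per receptor. The screen, like the selective stain, sees just one ingredient. Whichever light keeps flies longer may have been turned down until it attracts fewer, creating a bias that could pass for memory.

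Among honey bees, time-matched UV loses the first choice by about two to one, probably because it retains them better. The direction in flies must be measured.

Present each colour alone and compare the fractions leaving after entry. Then replace the time match with a match on what the screen records. Offer several ratios, fit the proportion entering UV first against log ratio, and choose the halfway point. Require a fresh group's confidence interval to fall within a preset margin, and separately plot corridor occupancy every second, which should reveal any remaining difference in staying.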